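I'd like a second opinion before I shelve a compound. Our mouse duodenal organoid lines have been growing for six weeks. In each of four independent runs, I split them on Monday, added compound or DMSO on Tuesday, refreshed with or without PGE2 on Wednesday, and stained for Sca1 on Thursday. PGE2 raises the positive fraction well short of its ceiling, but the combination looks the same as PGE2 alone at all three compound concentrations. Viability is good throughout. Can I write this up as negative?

Yes, provided the numbers are as tight as they sound. I would hesitate if the organoids had sat for three days or more after splitting before they met the compound. The burst of YAP activity in a new culture is declining by then, and an enhancer that depends on it can be missed while PGE2 continues to work. Your compound went in the day after the split, during that burst. The six weeks do not matter, because the relevant clock starts at the latest passage. There is no reason to repeat this on another schedule.

Finish the analysis in the ordinary way. Within each run and concentration, subtract the effect of the compound without PGE2 from its effect with PGE2: (combination − PGE2) − (compound − DMSO). Use Sca1+ percentages among live cells, and treat the four runs as your replicates. Plot the individual values with their mean and confidence interval.

If the intervals rule out a gain you would care about, write "no enhancement at these concentrations with Day 1 addition" and shelve it.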